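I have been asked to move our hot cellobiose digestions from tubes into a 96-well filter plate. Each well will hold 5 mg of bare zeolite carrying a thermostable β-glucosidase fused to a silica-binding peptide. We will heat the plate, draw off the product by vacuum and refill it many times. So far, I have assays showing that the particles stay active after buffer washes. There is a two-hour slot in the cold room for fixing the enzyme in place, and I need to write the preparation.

The choice that matters most is the glutaraldehyde concentration. My habit would be 0.5% to spare the enzyme, but what would it link to? Bare zeolite has no amines, and the peptide binds reversibly. Permanent retention needs a network between proteins, which probably forms slowly when they are sparse, cold and at pH 6. At 0.5%, I could lose about half the bound activity to an eluent. If I get only one preparation, I will use 10%.

I will prepare the particles in tubes before loading the plate.

1. For each well, I will bind about 20 µg of enzyme to 5 mg of zeolite and wash with 50 mM phosphate, pH 6.
2. I will resuspend the pellet in 100 µL of 10% glutaraldehyde, made up in the hood. The stock volume is 100 × 10 ÷ 25, so I need 40 µL of 25% stock and 60 µL of buffer.
3. I will rotate for 1.5 hours at 4 °C and wash three times with 500 µL of buffer.
4. I will give an aliquot three five-minute rounds of 1 M betaine, pH 6, at room temperature. An uncrosslinked control should release its enzyme. Our existing wash data cannot answer this question, since the peptide alone survives washing.
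5. I will assay the starting material, eluates and particles. Active eluates mean I need more crosslinking, whereas a lower total suggests inactivation or restricted diffusion.
6. I will run repeated hot cycles with cellobiose, keeping uncrosslinked wells because they may do better early on.

I expect clumps tens of micrometres across, which should be easier to recover but could limit substrate access. The support for 10% comes from only a few glycosidases, and it is not a proven optimum. If enzyme allows, I will span 0.5% to 10% and take the lowest concentration that stops elution while preserving activity.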